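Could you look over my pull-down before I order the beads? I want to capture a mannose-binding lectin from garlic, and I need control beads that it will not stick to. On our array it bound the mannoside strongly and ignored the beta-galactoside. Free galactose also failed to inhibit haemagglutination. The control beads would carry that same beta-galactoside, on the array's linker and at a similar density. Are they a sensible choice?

A hurried write-up saying "does not bind galactose" would overreach, but your beads are a sensible choice. Arrays and inhibition assays can both miss a separate pocket that buries the anomeric hydroxyl, which matters when free sugar must be inert. Your galactose will be tethered just as it was on the array, so it could not enter such a pocket either. You need no solution measurement. Run both kinds of beads with equal amounts of lectin, wash them identically and compare the retained protein. Describe the control as an immobilised galactoside.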